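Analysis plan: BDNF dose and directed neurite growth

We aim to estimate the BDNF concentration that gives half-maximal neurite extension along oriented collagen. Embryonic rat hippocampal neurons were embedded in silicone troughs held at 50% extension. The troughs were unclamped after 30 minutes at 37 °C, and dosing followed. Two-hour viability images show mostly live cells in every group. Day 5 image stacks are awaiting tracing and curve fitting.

Unclamping came after the collagen had set, which can kill most neurons by day 3 despite good early staining. A dose curve could therefore describe only rare survivors. Evidence for this loss is qualitative, so we will first compare survival with unstretched gels at day 3 or later, using live/dead and metabolic assays.

For the curve, we will recast, releasing as fibrils first appear, after about five minutes at room temperature, then gelling for 30 minutes at 37 °C. Timing matters more than reducing the stretch. Fitting will proceed once survival is confirmed.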